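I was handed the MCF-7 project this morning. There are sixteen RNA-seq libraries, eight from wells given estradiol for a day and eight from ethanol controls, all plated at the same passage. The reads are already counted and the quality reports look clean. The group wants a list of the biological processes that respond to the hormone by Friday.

The obvious move is GSEA with shuffled labels, since I have eight replicates. But sister wells may have tiny dispersion, making signal-to-noise rise with count. A few abundant responders would then lift unremarkable sets above a null lacking their extremes.

I'll check edgeR dispersions first, then boxplot the scores in count-ordered bins of 1,000 genes. If they keep spreading beyond a few tens of reads, I'll rank all expressed genes by signed score and run classic preranked GSEA. That ignores gene correlation, so I'll verify the headline results with camera.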